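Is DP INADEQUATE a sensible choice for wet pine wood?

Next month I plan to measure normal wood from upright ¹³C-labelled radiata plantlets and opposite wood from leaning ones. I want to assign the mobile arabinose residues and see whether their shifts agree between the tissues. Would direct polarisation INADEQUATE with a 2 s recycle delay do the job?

Yes, it would. The case that needs another approach is galactan in severe compression wood of young pine, where INADEQUATE gives a partial pattern and spin diffusion difference slices supply the rest. You are after mobile arabinose, whose signals DP INADEQUATE resolves in both normal and opposite wood.

Keep the samples hydrated and use the same settings for each, including your short delay, which favours mobile components. Follow the bonded carbon pairs from each arabinose C1, and compare the resulting shifts directly.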